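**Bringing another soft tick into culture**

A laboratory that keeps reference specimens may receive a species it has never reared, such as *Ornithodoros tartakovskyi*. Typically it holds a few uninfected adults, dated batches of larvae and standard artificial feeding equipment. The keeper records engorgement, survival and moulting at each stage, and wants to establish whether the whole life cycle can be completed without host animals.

Settle the larval meal first. A short membrane feed seems natural for ticks that feed quickly on a host, but very small larvae may be unable to attach, halting a colony whose adults feed well. In *O. tholozani*, the remedy is to immerse the larvae directly in blood overnight, where they survive and engorge.

Immersion is unnecessary if a species' larvae accept membranes or moult without a meal. Otherwise, treat the following *O. tholozani* procedure as a pilot, since it may not transfer.

1. Keep the larvae in the dark at 25°C and 80% relative humidity until they are 14–32 days old.
2. Obtain heparinized bovine blood collected within the past week and confirmed free of *Borrelia* by PCR.
3. Pipette 100 µL into each of a few 1.5 mL conical microcentrifuge tubes, and put five larvae into the liquid in each.
4. Stand the tubes in a water bath at 35°C overnight. Write down the hours, as the best duration remains undetermined.
5. Withdraw the blood, wash with three changes of phosphate-buffered saline and dry the larvae on tissue.
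6. Transfer engorged larvae to individual tubes, each with two lid holes covered on the inside with breathable tape. Restore the conditions of step 1 for moulting.
7. Repeat the meal after a week for unfed survivors.

Express engorgement and mortality as fractions of all larvae exposed, and moulting as a fraction of those engorged. Commit larger numbers only when first-stage nymphs emerge. Those nymphs move on to Parafilm feeders at 37°C, with the film pricked by a 23-gauge needle to give them contact with the blood.

Even in *O. tholozani*, younger larvae, bigger groups and briefer immersions have not been validated, and the gain over membranes has not been measured. Effects on later behaviour are also unknown, so watch how the resulting nymphs feed.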